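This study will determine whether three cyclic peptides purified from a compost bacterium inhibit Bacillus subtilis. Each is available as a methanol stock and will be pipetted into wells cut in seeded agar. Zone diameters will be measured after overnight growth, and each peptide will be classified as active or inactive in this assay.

No peptide will be classified as inactive from high doses alone. At least one cyclic peptide inhibits a bacterium at a low dose yet gives no zone at ten times its best dose; the cause and prevalence are unknown. We will therefore dilute each stock to 0.05, 0.5, 5, 50 and 100 µg per 50 µL well, in triplicate, with methanol controls. If zones decline with dose, we will add intermediate doses and report the lowest active, best and highest active doses. Only an entirely blank series will be reported as showing no activity at those doses.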